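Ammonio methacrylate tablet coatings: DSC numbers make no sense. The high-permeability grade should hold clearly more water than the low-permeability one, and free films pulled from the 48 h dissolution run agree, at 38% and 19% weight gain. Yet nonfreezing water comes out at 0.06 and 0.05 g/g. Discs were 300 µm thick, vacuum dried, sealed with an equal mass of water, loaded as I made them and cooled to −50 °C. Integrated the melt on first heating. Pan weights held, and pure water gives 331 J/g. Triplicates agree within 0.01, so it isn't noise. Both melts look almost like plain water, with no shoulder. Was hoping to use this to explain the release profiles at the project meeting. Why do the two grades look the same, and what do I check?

Most likely the discs had barely hydrated when you froze them. Your dissolution films had 48 hours, while these thick, vacuum dried discs had minutes. Nearly all the water was still outside the polymer, so both grades gave a reproducible plain water melt.

The quickest check is to rerun the sealed pans after two or three days at 37 °C, and again a few days later. If the melt shrinks and the grades separate, hydration time was the problem.

For the meeting, soak fresh discs to constant mass in your dissolution medium at 37 °C, since uptake in these polymers depends strongly on the anions present. Films of 100 µm should equilibrate roughly nine times faster. Blot, seal, weigh and run them, then pierce and dry each pan for its own dry mass. Run the medium alone too, because salts shift and broaden the melt. Any dissolution films still wet could go in today.

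If the grades still match after equilibration, the extra uptake is freezable water, which is a useful result because that more mobile fraction may track release better. Present total, freezable and nonfreezing water together. Should time run short, your twofold difference in uptake already supports the permeability ranking.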